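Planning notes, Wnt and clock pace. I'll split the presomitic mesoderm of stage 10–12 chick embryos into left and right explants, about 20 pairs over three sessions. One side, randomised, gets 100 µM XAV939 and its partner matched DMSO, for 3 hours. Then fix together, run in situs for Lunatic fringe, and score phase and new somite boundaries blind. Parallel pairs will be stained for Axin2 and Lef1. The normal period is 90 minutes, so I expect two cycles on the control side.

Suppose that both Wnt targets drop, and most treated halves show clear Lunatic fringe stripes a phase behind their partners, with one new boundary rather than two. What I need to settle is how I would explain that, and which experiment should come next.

I would read this as reduced Wnt signalling slowing the segmentation clock, and next try a rescue with the GSK3 inhibitor CHIR99021.

XAV939 stabilises Axin and promotes β-catenin destruction, and the fall in Axin2 and Lef1 shows the expected pathway response. A lag of one phase is roughly 30 minutes in 180, suggesting a period near 110 minutes. That would also leave the second boundary unfinished at fixation.

Could 100 µM simply be poisoning the tissue? Lunatic fringe mRNA turns over quickly, so clear stripes require continuing, coordinated transcription, and dying tissue should give faint or disordered staining. These halves also still make a boundary. Three hours is well short of a cell cycle, and the oscillator is not driven by division, so general toxicity is a poor explanation.

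For the rescue, I'll compare XAV939 alone with XAV939 plus CHIR99021 in paired halves, titrating Axin2 back to about normal. CHIR99021 protects β-catenin despite the extra Axin, so recovery of phase and the second boundary would tie the delay to Wnt signalling.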